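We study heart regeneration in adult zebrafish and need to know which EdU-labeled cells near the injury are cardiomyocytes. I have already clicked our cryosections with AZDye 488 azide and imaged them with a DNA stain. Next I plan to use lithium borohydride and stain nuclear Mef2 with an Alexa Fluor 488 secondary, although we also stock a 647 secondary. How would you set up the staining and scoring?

Use the 647 secondary, and leave green to EdU for the life of these slides. In mouse paraffin tissue, clicked AZDye 488 is still bright after two borohydride treatments, even though comparable antibody dyes fade. If your sections behave similarly, labeled fibroblasts and endocardial cells would look Mef2-positive in green and be counted as muscle.

That evidence is qualitative and does not cover fish cryosections, so check a spare. Image it, give it 1 mg/mL lithium borohydride for 15 minutes, and reimage at identical settings before staining. Subtract background from both nuclear intensities and divide after by before to get the surviving fraction.

For the experiment itself, stain Mef2 in far red, align on DNA, and score Mef2 within each EdU-positive nucleus. Include an adjacent section without anti-Mef2. The proportion of its labeled nuclei clearing your cutoff estimates how often you will make a false call.

Should a future panel require green Mef2, photograph it first, bleach until it is undetectable, and then click. Prior borohydride exposure does not noticeably weaken EdU detection.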